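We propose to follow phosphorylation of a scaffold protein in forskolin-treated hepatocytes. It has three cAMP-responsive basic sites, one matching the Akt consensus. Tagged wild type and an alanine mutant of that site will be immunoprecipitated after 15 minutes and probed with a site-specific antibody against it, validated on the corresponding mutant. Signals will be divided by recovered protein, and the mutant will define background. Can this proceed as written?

Review. Unequal expression of the constructs is the obvious concern, but normalising to recovered protein covers it.

I paused instead over the choice of one ideal match from several candidates. Selecting by resemblance to an ideal overlooks real contributors whenever the detector is less demanding than the selector. Phospho-Akt-substrate antibodies are like this: they can bind PKA-type sites without the −5 arginine, so removing their signal can take several substitutions together.

For that to happen here, the antibody would have to report the other two sites. Yours is directed at one particular site, and its validation shows that the signal depends on that residue. Phosphate elsewhere will not sustain the band. Proceed with wild type and the single mutant, each with and without forskolin, and use the mutant as background, as proposed.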